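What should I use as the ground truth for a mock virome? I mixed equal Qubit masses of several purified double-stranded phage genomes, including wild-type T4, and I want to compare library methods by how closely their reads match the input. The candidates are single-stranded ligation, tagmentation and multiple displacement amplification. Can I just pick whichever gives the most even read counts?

No, because your pool probably isn't even. T4 has glucose attached to its hydroxymethylated cytosines, and this seems to suppress the Qubit signal about threefold. You have likely added three portions of T4 for each portion of anything else.

Ligation recovers that DNA reasonably well, so expect about two to three and a half times the share you planned. Tagmentation gives T4 a share several times smaller than ligation does, which can cancel the pooling error and win your contest by accident. Displacement amplification is where T4 really disappears, falling a hundredfold or more below its ligation share.

Here is how to get a better benchmark.

1. Go back to the individual stocks and remove any RNA and free nucleotides, since you need trustworthy absorbance readings.
2. Measure each both ways and calculate the absorbance concentration over the Qubit concentration.
3. Scale those ratios so that a typical unmodified stock equals 1, and call the results k. If the stocks are gone, assume 3 for T4 and 1 for ordinary genomes, including those with sparse methylation.
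4. Multiply each Qubit mass by its k, then divide by the sum of those products. With eight members and only T4 modified, you would expect 30% T4 and 10% for each of the others, where you had planned on 12.5% apiece. Divide by genome length and renormalize only if you want genome copies.
5. Score all three methods against the corrected read shares.

Next time, pool clean stocks by absorbance and leave out the correction.

Bear in mind that the dye explanation is an inference, based mostly on this one phage, and ligation may still penalize T4 somewhat. You can test that with two absorbance-balanced pools, one containing wild type and the other a less modified counterpart. For real mixed viromes I would choose single-stranded ligation, which also keeps ssDNA genomes close to their proper proportions.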